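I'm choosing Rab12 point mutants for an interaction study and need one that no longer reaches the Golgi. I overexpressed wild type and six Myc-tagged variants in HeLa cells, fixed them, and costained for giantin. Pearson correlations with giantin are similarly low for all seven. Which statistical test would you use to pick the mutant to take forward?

Repeat the staining before choosing. Free cytosolic Rab12 probably conceals even wild type's Golgi pool, making targeted and untargeted variants look alike. Neither statistics nor relocating Myc will uncover it.

Treat unfixed cells with digitonin (40 µg/mL, 5 minutes, on ice), flush out the soluble protein with cold buffer, and fix last. Then look for mutants that express normally but retain less Golgi signal.

This works better in some labs than others, so pilot wild type with and without extraction, checking that the diffuse glow clears and giantin looks unchanged.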